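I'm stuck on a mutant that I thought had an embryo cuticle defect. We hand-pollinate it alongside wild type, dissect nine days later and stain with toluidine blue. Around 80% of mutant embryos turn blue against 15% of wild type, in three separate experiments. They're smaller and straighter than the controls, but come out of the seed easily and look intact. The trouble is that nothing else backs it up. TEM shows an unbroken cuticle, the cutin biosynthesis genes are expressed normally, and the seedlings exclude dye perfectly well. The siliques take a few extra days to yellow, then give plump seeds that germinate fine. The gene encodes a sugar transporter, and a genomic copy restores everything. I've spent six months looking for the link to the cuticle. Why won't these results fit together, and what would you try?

Your mutant is probably just developing slowly. Smaller, straighter embryos and late yellowing suggest that at nine days you're staining younger embryos whose cuticle hasn't sealed yet. Even in wild-type Arabidopsis, it looks continuous by heart stage but only begins excluding dye around mid torpedo. Reduced sugar supply would explain that delay, the normal cuticle results and the rescue.

1. Stain both genotypes daily from about day 6 until each has fully expanded, still green embryos, recording each embryo's stage and length. Your existing photographs may give a first look.
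2. Plot staining against stage. If the curves coincide, delay explains it, and I'd pursue the transporter's role in feeding the embryo.
3. If mutants still stain more at matched stages, especially when fully expanded, consider a real sealing defect and repeat TEM at that stage, though a leaky cuticle can look unbroken.

Reciprocal crosses would then tell you whether the transporter is needed in maternal tissue.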